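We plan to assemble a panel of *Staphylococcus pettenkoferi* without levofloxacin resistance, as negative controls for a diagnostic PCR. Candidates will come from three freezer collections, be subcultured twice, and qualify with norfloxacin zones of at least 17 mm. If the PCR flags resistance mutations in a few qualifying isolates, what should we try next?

**Best answer:** Look at the entry criterion before redesigning primers. It was written for a whole genus, and rules import the typical dimensions of their original subjects. Chemists meet this when warnings about pesticide destruction by copper powder overpredict losses with coarse granules, probably because granules have less surface.

Your mismatched dimension is probably zone width. Resistant isolates could enter the panel, making a correct PCR look nonspecific.

This species typically gives about 36 mm, and levofloxacin-resistant isolates can give 22–25 mm. Retrieve the diameters, then measure levofloxacin minimum inhibitory concentrations for flagged isolates and any below roughly 30 mm, an unvalidated but cautious trigger. Exclude those above 1 mg/L, and sequence gyrA and parC to resolve remaining disagreements.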